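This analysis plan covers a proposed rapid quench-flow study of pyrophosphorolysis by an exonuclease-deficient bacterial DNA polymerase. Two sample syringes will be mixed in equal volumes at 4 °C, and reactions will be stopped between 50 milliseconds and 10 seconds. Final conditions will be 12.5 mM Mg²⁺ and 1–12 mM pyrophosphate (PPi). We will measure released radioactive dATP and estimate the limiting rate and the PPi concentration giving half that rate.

Syringe loading. Magnesium and PPi will occupy different syringes. Mg-PPi is soluble only to around 5 mM, so a shared syringe could hold precipitate before the first shot, however brief the reaction. Capping the series at that limit could leave the plateau undefined. With exonuclease-deficient T7 polymerase E514Cou and thioredoxin at 4 °C, initiation with 12.5 mM Mg²⁺ yields one hyperbola extending to 12 mM PPi, possibly because precipitation lags behind the reaction. We will adopt that order as a starting point and verify it for our enzyme.

The first syringe will contain enzyme, DNA with a ³²P-labeled terminal dAMP, and 2–24 mM PPi. We will confirm beforehand that PPi does not bind the enzyme without metal. The second will contain 25 mM Mg²⁺ and 40 µM unlabeled dATP. Mixing gives 12.5 mM Mg²⁺ and 20 µM dATP, the latter confining the reaction to one round. The quench will be 0.3 M EDTA.

Magnesium comparison. We will run 12 mM PPi at both 12.5 and 20 mM final Mg²⁺, adjusting the lower-magnesium mixture to equal ionic strength. Fit quality cannot replace this test, because loss of free Mg²⁺ can resemble substrate saturation.

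Eligible points. Enzyme-free copies of both mixtures will be watched in clear tubes at 4 °C. Any shot quenched after the corresponding onset of clouding will be excluded. If the reaction proves slower than precipitation, we will restrict the series to soluble concentrations.

Fitting. Released dATP will be quantified by thin-layer chromatography and fitted to A(1 − exp(−kt)). The rates will then be fitted to k = kmax[PPi]/(K + [PPi]), and both constants will be reported as apparent.

Decision. If the two magnesium conditions differ beyond replicate error, we will repeat the series at constant free Mg²⁺. Otherwise, every eligible rate will enter the final fit unscaled.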